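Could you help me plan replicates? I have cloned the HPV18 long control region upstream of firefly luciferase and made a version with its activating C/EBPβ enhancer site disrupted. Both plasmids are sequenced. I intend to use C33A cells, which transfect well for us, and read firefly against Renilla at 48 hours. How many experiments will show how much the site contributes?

The usual approach is to assume a twofold drop and calculate replicates, but that presumes your cells activate through the site. In C33A, expect mutant/wild type near 1, even if the mutation cuts activity about fourfold in HeLa. C33A has little or no BRM and BRG1, the SWI/SNF ATPases that assist C/EBPβ. That explanation is untested and results vary between labs, so check your own cells first.

1. Blot for BRM, BRG1 and the activating LAP and inhibitory LIP isoforms of C/EBPβ.
2. Pilot both plasmids in C33A, HeLa and, ideally, primary keratinocytes. Include a known activating-site mutant. LAP overexpression cannot replace it, because excess LAP stimulates the promoter even in C33A.
3. Titrate 25 to 200 ng of reporter per well in 96-well plates against fixed Renilla. Compare areas under the normalized curves within each host.
4. For each responsive host, run about n = 8(s/d)² + 2 independent experiments, where s is the pilot standard deviation of log2(mutant/wild type) and d is the log2 effect sought. This gives 80% power at two-sided 5%.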